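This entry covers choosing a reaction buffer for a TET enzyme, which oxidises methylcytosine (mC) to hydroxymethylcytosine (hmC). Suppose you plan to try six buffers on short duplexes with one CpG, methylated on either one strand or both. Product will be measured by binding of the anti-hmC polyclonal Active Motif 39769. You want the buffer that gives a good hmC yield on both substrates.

On short duplexes, this antibody's signal depends on the cytosine opposite the hmC. It binds hmC/mC and hmC/hmC but barely binds hmC/C, which is the product of the singly methylated substrate. Probing intact products would make that substrate look poor in every buffer.

1. Stop the reactions and purify the DNA, so that buffer differences do not carry into detection.
2. Fully denature equal amounts in 0.4 M NaOH and 10 mM EDTA at 95°C for 10 minutes. This step matters most, because it removes the partner strand's influence.
3. Spot the DNA onto positively charged nylon while it is still alkaline, because short strands readily pair again in neutral solution.
4. Include identically treated hmC standards for calibration, and unreacted substrates for background. The latter reveal mC cross-reactivity but cannot reveal missed hmC.
5. Rinse to neutralise, fix and block, then add antibody. Read within the standards' linear range, so that saturation does not flatten differences.
6. Divide each hmC amount by the starting mC, since the substrates carry different amounts. Choose the buffer whose lower yield across the two substrates is highest.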